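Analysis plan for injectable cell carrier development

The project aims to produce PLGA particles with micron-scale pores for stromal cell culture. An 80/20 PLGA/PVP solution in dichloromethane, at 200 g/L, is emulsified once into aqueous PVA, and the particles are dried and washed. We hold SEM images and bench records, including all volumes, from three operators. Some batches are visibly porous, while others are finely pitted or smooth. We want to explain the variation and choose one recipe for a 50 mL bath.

The primary explanatory variable will be the oil-to-water ratio, calculated as 100 × oil volume / bath volume. We will measure pores on several particles per batch and plot each batch's median against this ratio before examining operator effects. Smooth batches will be retained and marked as nonporous.

We expect a peak, with submicron pores near 1%, micron-scale pores at 2–2.5%, and little porosity from 3%. We will therefore avoid a linear fit, which could miss the relationship entirely. Finely pitted batches will not be pooled, since they may lie on opposite sides of the peak. Nor will we require a ratio below dichloromethane saturation, roughly 1–1.5%, because that would exclude the expected optimum.

Support for these boundaries is limited, so one operator will prepare fresh batches with 0.75, 1.0, 1.25 and 1.5 mL of oil per 50 mL, holding materials, mixing and evaporation constant. Particles will be imaged unetched after FTIR confirms PVP removal. We will adopt the volume that reproducibly gives micron-scale pores, and only then consider changing the blend.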